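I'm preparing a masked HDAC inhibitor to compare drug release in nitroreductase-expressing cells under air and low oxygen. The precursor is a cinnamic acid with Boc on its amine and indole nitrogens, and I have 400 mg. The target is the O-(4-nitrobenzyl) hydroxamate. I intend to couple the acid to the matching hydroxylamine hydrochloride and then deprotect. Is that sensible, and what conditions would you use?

Yes, go ahead with the coupling. This route becomes a poor choice when the mask is 1-methyl-2-nitroimidazol-5-ylmethyl, whose hydroxylamine is unstable. That group has to be installed by alkylating a preformed hydroxamic acid. Yours is 4-nitrobenzyl, whose hydroxylamine is a well-behaved reagent, and coupling fixes the mask on oxygen from the outset.

As a starting point, dissolve the acid in dry THF with 1.1 equivalents of PyBOP and 3 equivalents of triethylamine, which includes enough to neutralize the salt. After 15 minutes, add 1.2 equivalents of the alkoxyamine hydrochloride. Stir at room temperature until the acid is consumed, typically overnight, then carry out an aqueous workup and chromatography. A yield of about 60–90% is reasonable.

Take off the Boc groups with TFA and triisopropylsilane in dichloromethane, checking after an hour, and purify by reversed-phase HPLC. Confirm identity by NMR and by a mass 135 Da above the parent drug. Before dosing cells, inspect the analytical trace for free inhibitor, which would raise background activity under both oxygen conditions.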